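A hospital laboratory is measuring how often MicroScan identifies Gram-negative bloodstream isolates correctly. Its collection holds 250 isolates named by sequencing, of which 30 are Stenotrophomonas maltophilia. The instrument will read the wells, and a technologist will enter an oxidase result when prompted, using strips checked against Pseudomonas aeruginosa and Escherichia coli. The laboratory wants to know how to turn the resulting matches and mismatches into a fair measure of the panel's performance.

The identification follows from the biotype, which combines wells and oxidase. Because S. maltophilia's oxidase reading can vary between products, correct wells can yield the wrong non-fermenter. Therefore:

Accuracy lost = species share × fraction misidentified through oxidase.

Unambiguous controls cannot expose this loss, so also verify the strips against another brand on about ten independent, confirmed S. maltophilia. Favor the product reading these negative and P. aeruginosa positive. Repeating a strip repeats its bias, so confirm positives with the other brand. Keep agreed positives. Otherwise, recalculate from the better-verified reading and unchanged wells.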